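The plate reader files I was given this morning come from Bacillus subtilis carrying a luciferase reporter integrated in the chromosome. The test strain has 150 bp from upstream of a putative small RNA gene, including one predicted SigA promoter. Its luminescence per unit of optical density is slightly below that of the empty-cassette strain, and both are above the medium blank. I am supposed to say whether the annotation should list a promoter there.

I cannot reject the promoter on these files. The empty cassette has its own glow, and an insert could dim it, perhaps by blocking read-through, while adding a little transcription itself. More wells would not untangle those effects, so the entry stays unresolved.

My baseline should be the same 150 bp with the promoter inactivated. SigA is the housekeeping sigma-70 counterpart, so I will map the start and change the −11 adenine to thymine, preserving length, junctions and regulator sites. I will scan both strands too. If other candidates face the reporter, I will make single mutants and take an all-sites mutant as the baseline.

Independent cultures of every strain, including the empty cassette, will run together in one medium. Activity is intact minus fully inactivated, with standard errors added in quadrature.

I do not know whether background shifts in this system, and the mutant will show me. A repeatable drop earns the annotation, ideally backed by an in vitro transcript that the mutation eliminates. Otherwise I will record no activity detected from these elements under these conditions.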